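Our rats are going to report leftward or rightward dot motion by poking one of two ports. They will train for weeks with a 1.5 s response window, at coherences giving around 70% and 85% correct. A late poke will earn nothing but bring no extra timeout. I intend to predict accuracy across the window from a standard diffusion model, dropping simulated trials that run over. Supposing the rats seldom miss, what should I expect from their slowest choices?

A quick prediction from that model could overstate late accuracy, and rare misses would not vouch for it. In adult humans judging motion under similar practised deadlines, estimated accuracy can sink to about chance at the limit on easy and hard trials alike, with few omissions. They may accept weaker evidence over time or make last-moment guesses. Even the human findings differ between labs, so for rats this is a risk to check, and neither a plateau nor chance should be assumed.

1. Tally each rat's omissions, and plot proportion correct against latency by coherence, with confidence intervals. This is your most informative check.
2. Estimate accuracy at 1.5 s from a piecewise logistic fit to each animal's individual trials. A starting recipe from human work holds the first slope at zero or above and scans breakpoints every 10 ms up to 1 s. It presumes a gradual change and partly extrapolates, so weigh the final slope and omissions too.
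3. Give the same regression synthetic fixed-bound trials. A false chance endpoint there means you can't trust one in the rats.
4. Fit a fixed-bound accumulator model and a version with one rising urgency signal added to both accumulators. Free its offset, shape and scale, and allow drift variability in both models. Urgency's advantage is known in people heavily penalized for missing, and may not carry over. Collapsing bounds would fit equivalently.
5. Score the models on omissions and late accuracy in addition to BIC.

Stay with your standard model if it captures both features and has a similar BIC. With too few slow pokes to judge, report no endpoint and only findings common to both models. If the rats omit less or deteriorate faster than it predicts, compare urgency with timed guessing and run blocks with no response limit.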